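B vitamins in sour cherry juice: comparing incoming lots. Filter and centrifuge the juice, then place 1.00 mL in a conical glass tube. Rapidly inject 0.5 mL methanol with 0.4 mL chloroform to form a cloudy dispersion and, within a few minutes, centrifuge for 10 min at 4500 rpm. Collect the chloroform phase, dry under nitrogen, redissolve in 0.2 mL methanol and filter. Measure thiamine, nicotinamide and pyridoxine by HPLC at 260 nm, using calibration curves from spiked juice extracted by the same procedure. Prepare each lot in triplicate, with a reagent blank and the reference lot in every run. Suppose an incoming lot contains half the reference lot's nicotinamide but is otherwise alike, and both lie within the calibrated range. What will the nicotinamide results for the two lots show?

The comparison depends on both lots giving up the same fraction of their nicotinamide. If transfer were still under way at centrifugation, the waiting time could affect that fraction. However, small molecules equilibrate with fine dispersed droplets in roughly seconds, and you allow minutes. Hiding a twofold difference would require consistently doubled recovery from one lot, which small timing differences will not produce.

Nicotinamide is also polar, so most will remain in the aqueous layer. That costs sensitivity, but the extracted fraction should be independent of concentration at these levels, and otherwise similar juices will have the same pH and phase volumes. Your standards undergo the same loss, and both lots lie within the calibrated range.

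The calibration juice does contain its own nicotinamide. Reading samples against the added amount alone would subtract that native content from both results and distort the ratio, so include it in the assigned concentrations, as usual for spiked juice.

You should find that the incoming lot reads about half the reference lot's nicotinamide, within the scatter of your triplicates. Low absolute recovery will affect both proportionally and leave that ratio intact.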